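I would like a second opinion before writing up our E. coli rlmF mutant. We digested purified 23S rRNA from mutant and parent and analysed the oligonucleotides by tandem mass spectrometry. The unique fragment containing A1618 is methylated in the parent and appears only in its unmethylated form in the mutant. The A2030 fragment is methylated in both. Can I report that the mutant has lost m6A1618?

Yes. An absent A1618 signal is uninformative when it comes from nanopore RNA002 and ELIGOS, which normally miss that site even in wild type while detecting A2030. Labs differ on that pattern, so check it in your parent if you ever use nanopore. Here you used mass spectrometry and directly observed both the parent's methylated fragment and the mutant's unmethylated one, so the ordinary reading holds. Show the chromatograms and fragment assignments for both strains, state your detection limit, and report loss of m6A1618 with methylation retained at A2030.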